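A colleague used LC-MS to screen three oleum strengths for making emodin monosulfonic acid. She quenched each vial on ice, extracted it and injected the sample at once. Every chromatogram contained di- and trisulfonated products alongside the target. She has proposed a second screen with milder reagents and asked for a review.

Such chromatograms arise when freshly quenched material is sampled before its reversible sulfonation has unwound. Given about three hours in acetonitrile/hexane at room temperature, emodin sheds every extra group, leaving one monosulfonic acid and no lasting disulfonated isomer. Before screening again, she should stir each whole, unneutralized crude that way and reinject at one and three hours, covering both layers and any solid. She should confirm that the m/z 349.00 peak at the target's retention time grows against an internal standard, watch for emodin, and purify once the heavier products disappear.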